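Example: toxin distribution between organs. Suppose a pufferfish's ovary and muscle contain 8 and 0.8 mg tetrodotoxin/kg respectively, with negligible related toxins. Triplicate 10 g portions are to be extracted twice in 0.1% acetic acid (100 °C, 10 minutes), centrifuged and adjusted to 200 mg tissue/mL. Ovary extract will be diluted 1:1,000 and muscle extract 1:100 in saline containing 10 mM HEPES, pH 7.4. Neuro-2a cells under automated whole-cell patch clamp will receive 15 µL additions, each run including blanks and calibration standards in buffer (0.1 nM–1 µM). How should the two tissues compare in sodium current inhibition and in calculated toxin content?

At 200 mg tissue/mL, complete extraction gives 1.6 µg/mL for ovary and 0.16 µg/mL for muscle, or about 5 and 0.5 µM tetrodotoxin. The chosen dilutions bring both to about 5 nM.

If the calculated contents proved wrong despite good blanks and standards, the likely source would be something only tissue samples encounter. Co-extracted compounds could alter channel block, especially in the less diluted muscle. However, cells receive the equivalent of only 2 mg muscle or 0.2 mg ovary per mL. Even muscle contributes only roughly 0.2 mM potassium, tens of micromolar divalent ions and under 0.2 mM acetic acid against 10 mM HEPES. Appreciably changing block would require millimolar changes in divalent ions or substantial acidification, and boiling and centrifugation remove most protein.

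Unequal recovery would also escape the controls. Tetrodotoxin is soluble in dilute acid and tolerates brief heating in it, so two extractions should leave losses that are small beside a tenfold difference.

Both diluted extracts should therefore inhibit sodium current about equally, by roughly a third to a half if half-maximal block lies at 5–10 nM. Correcting for dilution should give approximately 8 mg/kg for ovary and 0.8 mg/kg for muscle.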